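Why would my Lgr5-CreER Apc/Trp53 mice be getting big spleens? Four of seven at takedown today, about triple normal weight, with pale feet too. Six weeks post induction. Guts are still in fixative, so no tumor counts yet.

My best bet is that they're anemic from bleeding intestinal tumors, and the spleens have enlarged to make replacement red cells. Mice readily shift erythropoiesis to the spleen, so pale feet and splenomegaly are a familiar pair in Apc models. I'd expect those four to have the heaviest tumor burdens.

In order of likelihood, I'd consider these causes:

- Chronic blood loss gives expanded red pulp full of erythroid precursors, with low hematocrit and usually high reticulocytes. The fix is earlier collection or less tamoxifen to initiate fewer tumors.
- Inflammation from ulcerated or invasive tumors often contributes, particularly with p53 loss. Look for neutrophilia and mostly myeloid expansion in the spleen. Reducing tumor burden helps here too.
- Lymphoma is mainly a concern if your Trp53 allele is germline rather than floxed. Look for a large thymus or nodes and sheets of uniform cells replacing splenic architecture. A conditional allele would get around it.

The quickest way to separate these is a spleen H&E alongside the gut rolls, so fix the spleens if you still have them. Count and measure tumors before embedding, then plot spleen weight against total tumor area, since confluent lesions make counts misleading. If you saved EDTA blood, run a CBC and smear today. Should the intestines look too clean to explain it, check the stomach, where Lgr5 is also active in the antrum, and send spleen, liver and sternum to a pathologist.

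Check any remaining induced mice today, and have the vet see pale ones, since visible pallor usually means substantial anemia. For the next cohort, check feet, stool and weight at least three times weekly from week two, take a small hematocrit sample around weeks three and four, and provisionally collect at four to five weeks. Include pallor in your endpoints, because weight can hold up while they become quite anemic.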